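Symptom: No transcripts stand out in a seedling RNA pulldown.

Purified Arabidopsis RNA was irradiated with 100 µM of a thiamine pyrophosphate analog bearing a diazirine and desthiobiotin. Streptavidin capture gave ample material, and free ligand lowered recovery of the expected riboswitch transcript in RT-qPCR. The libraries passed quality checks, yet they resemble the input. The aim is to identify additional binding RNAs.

Most people first add probe or buy more reads. Higher doses also raise background, and extra reads cannot make capture more selective. The tag or linker probably associates weakly with many RNAs and becomes crosslinked to them. Competition at the target says nothing about that bulk.

Remedy: Change the probe so that the tag is absent during irradiation.

1. Prepare a compact diazirine-alkyne version and a matched ligand-free control.
2. Incubate each with 5–10 µg of refolded RNA for 30 minutes. Irradiate at 365 nm for 15 minutes and precipitate.
3. Click with 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM ascorbate for one hour at 37 °C, then precipitate. Losing about half is acceptable.
4. Denature, capture, wash stringently and elute.
5. Titrate over 10–100 µM, choosing the best ratio of target to unrelated recovery by RT-qPCR. Sequence triplicates against the control.

Support comes from one bacterial system. To check the diagnosis in plants, test whether a ligand-free tagged probe captures substantial RNA.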